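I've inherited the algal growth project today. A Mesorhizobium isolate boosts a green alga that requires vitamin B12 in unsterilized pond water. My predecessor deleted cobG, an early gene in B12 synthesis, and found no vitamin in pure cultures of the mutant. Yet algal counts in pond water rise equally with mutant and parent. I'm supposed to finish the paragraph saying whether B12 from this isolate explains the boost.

I can't exclude B12 yet. Pond water may contain cobinamide, which enters the pathway after CobG, so the mutant might still finish the vitamin there. I need an in-frame deletion of the late cobalamin synthase gene in the same parent, then algal counts with all three strains in pond water.

I'll also supply noninhibitory cobinamide in culture, with solvent and bacteria-free controls, measuring B12 and algal growth. If only the late deletion weakens the boost, and feeding rescues the early mutant but not the late one, salvage is the likely explanation. For now I'll write "unresolved."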